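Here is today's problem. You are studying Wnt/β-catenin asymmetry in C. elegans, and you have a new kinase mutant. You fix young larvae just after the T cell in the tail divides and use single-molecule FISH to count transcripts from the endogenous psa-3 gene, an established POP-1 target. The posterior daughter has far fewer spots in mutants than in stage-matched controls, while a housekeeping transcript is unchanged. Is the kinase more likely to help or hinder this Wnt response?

It more likely helps, just as you would guess. Some of you are hesitating because you remember POPTOP in the L4 somatic gonad. That synthetic, multicopy array can get brighter as nuclear POP-1 rises, and taking away LIT-1, an activator, lifts it two- to threefold. With those data, you would need to see where POP-1 sits and score something independent, such as cell fate, before naming a gene's role. Labs don't all agree about that behavior, so run a lit-1 control if you ever use the array.

But look at what we counted. These are transcripts of a natural target, made from its own locus, in a cell where its response is known. There is no artificial array standing between us and the answer.

So do the ordinary thing. Count spots per posterior daughter, divide the mutant mean by the control mean, and estimate your uncertainty across independent preparations. If the drop holds, call the kinase a candidate positive regulator of this response. Finding where it acts is your next experiment.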